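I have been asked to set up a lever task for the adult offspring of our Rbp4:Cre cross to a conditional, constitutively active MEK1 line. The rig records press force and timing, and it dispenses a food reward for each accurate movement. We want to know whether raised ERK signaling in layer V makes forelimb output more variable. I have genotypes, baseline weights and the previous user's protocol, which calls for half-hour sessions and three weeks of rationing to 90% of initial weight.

The feeding schedule has to change first. This Cre is active in liver too, and switching on MEK1 there enlarges the organ. Such mice can sicken and die on mild rationing whatever apparatus they work in, and the extra liver mass could hide wasting from my scale.

I will feed both genotypes freely except for 2-4 hours before one daily 5-minute session. Since that schedule comes from short reaching experiments, I will pilot it on the lever, beginning at two hours. I will inspect body condition daily, and any illness means ending the fasts and calling our veterinarian.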